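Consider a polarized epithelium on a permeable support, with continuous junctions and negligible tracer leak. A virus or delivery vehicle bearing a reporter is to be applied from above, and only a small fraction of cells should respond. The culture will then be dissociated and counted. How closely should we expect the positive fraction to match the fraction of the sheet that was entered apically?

Locate each positive before dissociating anything, using XZ and YZ confocal views of cultures stained for nuclei and ZO-1. Define the sheet with the reporter hidden, and exclude any donor cells.

Let N cells share the junctional belt, I of them positive. Let M cells lie above it, O of them positive. Dissociation pools them, giving (I + O)/(N + M), whereas the sheet's positive fraction is I/N. When M is small beside N, the bulk figure is about 1 + O/I times the sheet's. Expect agreement if I greatly exceeds M, but roughly a doubling if O equals I. A leak test constrains neither number.

Overlying positives occur in tonsil cultures exposed apically to B cells carrying Epstein-Barr virus. Elsewhere they are a risk to check.

Now let E cells leave the sheet after entry, as airway cells infected with rhinovirus or measles virus do. Entry is then roughly (I + E)/N, so I/N can fall short. One harvest cannot reveal how much of O belongs to E.

Therefore report I/N, list O and ambiguous cells separately, and use unexposed inserts, earlier time points and apical washes to decide whether O counts as entry.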